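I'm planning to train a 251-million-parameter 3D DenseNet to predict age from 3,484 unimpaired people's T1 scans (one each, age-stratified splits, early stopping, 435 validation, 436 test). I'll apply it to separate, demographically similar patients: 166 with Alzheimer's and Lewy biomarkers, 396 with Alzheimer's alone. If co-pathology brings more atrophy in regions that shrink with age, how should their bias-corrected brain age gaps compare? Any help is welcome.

The signal begins as extra tissue loss in regions that normally shrink with age, appearing on T1 images as thinner cortex and wider fluid spaces. Preprocessing could discard some of it, but ordinary rigid or affine alignment preserves these regional changes.

The network then converts that anatomy into years. With 251 million parameters and about 2,600 training scans, it could memorise individuals. However, parameter count alone is a poor guide to generalisation, early stopping limits overfitting, and the 436 test scans will reveal poor performance. One scan per person prevents identity leakage, and neither patient group is used in training. Overfitting would mainly add scatter or weaken sensitivity in both groups. To reverse their order, it would need to create an error tied to pathology and opposing the learned ageing pattern, which is unlikely.

Some signal is then left behind because predictions shrink towards the training mean. A common bias correction fitted on unimpaired participants removes the age-dependent offset, although it may not restore the full size of the disease effect. Since the groups have similar ages, it should preserve their order.

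The 166 patients with both pathologies should therefore have a larger mean bias-corrected gap than the 396 with Alzheimer's alone, with both probably above unimpaired controls and considerable individual overlap. Assuming a rough within-group standard deviation of five years, the standard error of the difference would be about 0.5 years, so a true difference of around 1.3 years or more should usually be detected.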